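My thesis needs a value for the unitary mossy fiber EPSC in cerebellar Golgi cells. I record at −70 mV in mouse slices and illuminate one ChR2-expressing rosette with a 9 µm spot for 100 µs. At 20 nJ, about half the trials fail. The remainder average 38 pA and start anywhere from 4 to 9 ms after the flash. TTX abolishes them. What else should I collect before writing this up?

That 4–9 ms latency stands out, because a fully recruited rosette should respond in roughly 1–2 ms, with 0.1–0.2 ms jitter. Weak light may be depolarizing yours so slowly that it releases about one vesicle. Your 38 pA could then be only around 40% of the unitary EPSC. TTX sensitivity does not rule this out.

Run an energy series on each rosette, beginning below threshold, with 80–100 trials per step and a detection window of at least 10 ms. Track success size, failure rate, latency and jitter individually. Report the mean success at the lowest energy where the first two have stopped changing and timing is tight. Around 15% failures may remain, and growth on the way to that plateau need not mean a second fiber.

Your small spot is what isolates the input. At the chosen energy, shift it in 2 µm increments and expect silence within about 9 µm.

Support for this effect is limited and labs disagree, so compare both threshold and plateau responses with your own miniatures and electrically evoked EPSCs.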